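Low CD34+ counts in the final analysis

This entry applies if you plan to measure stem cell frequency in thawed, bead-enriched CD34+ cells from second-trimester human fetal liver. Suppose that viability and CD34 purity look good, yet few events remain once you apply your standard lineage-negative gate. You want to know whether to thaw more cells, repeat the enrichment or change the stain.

Check first: Read the contents of the lineage cocktail, even if it is a commercial one, and look for CD66c and CD33. Each is expressed on a large fraction of these CD34+ cells, so either will pull much of a good preparation into the dump channel. More cells or another enrichment will not correct that selection. The excluded cells may include stem cells, and their staining alone does not establish myeloid commitment.

Remedy: Restain with a cocktail lacking both antibodies. Block Fc receptors and give titrated CD66c and CD33 a channel each. Set their thresholds with fluorescence-minus-one controls on fetal cells, since the main peak may be positive. Count phenotypic stem cells as live CD34+CD38−CD45RA−CD90+CD49f+ singlets.

If exclusion is required: Measure the share of that stem cell gate removed by each marker and by both gates together. Accept only a negligible loss, confirmed in a second donor, and check recovery after a small trial depletion.

For routine frequency measurements, adopt the revised cocktail and count stem cells regardless of their CD66c or CD33 staining.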